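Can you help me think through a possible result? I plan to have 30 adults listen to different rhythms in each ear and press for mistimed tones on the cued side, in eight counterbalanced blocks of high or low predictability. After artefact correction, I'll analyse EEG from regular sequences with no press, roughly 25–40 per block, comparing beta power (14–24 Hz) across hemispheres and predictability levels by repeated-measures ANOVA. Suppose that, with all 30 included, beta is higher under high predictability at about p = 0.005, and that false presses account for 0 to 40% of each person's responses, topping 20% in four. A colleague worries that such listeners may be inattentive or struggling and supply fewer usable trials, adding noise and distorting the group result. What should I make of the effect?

The detail that matters is that predictability is compared within each person, using only regular sequences without a press. False presses are therefore already outside the EEG averages, and a listener who is generally less attentive brings that trait to both conditions. Also, 40% of someone's responses is not 40% of their trials, so that figure need not imply much lost data.

With roughly 25–40 usable sequences per block and four blocks per predictability level, each person supplies about 100–160 per level. That is ample for mean beta power. Even someone at the bottom of the range has an estimate only about a quarter noisier than someone at the top, and having fewer trials does not systematically shift mean power.

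Inattention would most likely dilute the effect or add variance, making significance harder to reach, and that variance is already included in your p value. To manufacture the result, the four listeners would need large shifts in the same direction, and even that would hardly suffice. If four had identical effects and the other 26 had none, t would be only about 2.1, whereas your result corresponds to about 3.0.

I would keep all 30 and report that beta power is higher under high predictability, with a moderate within-person effect size of roughly 0.55. Give the confidence interval, false-press range and trial counts alongside it. Your colleague's concern does not undermine the finding.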